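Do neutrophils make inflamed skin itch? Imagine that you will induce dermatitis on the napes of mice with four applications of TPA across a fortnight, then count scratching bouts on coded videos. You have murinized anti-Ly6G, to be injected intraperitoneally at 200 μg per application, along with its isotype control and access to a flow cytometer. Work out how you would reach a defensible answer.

Question 1: Most people would first show that neutrophils are gone and then compare scratching. What does this leave out?

Answer: It leaves out the monocytes. In TPA dermatitis, this dose all but erases neutrophils from blood and skin, and it also drives blood monocyte counts above those of isotype-treated mice. The groups thus differ in two cell populations. It is conceivable, though untested, that the added monocytes could change scratching or cover up the effect of losing neutrophils.

Question 2: Which measurements tell you whether the experiment can be read as it stands?

Answer: You need absolute numbers of both populations in depleted mice and in controls given TPA plus isotype. Draw blood 24 hours after every dose, and harvest nape skin after the final recording. Add counting beads to the digest, and divide each population's events by the fraction of beads acquired to get its total. Define neutrophils without Ly6G, because antibody coating can hide survivors. Do not judge by the skin monocyte percentage, which can grow merely because neutrophils have left the total. If neutrophils are absent and monocyte numbers match controls with adequate precision, retain the regimen. Higher numbers in either blood or skin call for another experiment.

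Question 3: What is that experiment, and how does it settle your conclusion?

Answer: Repeat the fortnight with the original rat 1A8, injecting 200 μg intraperitoneally at all four applications, and give it a separate, matched isotype group. In this model it removes fewer neutrophils but does not measurably increase monocytes. Take the same counts to establish that monocytes stayed level and that skin depletion remained substantial at the end, when an anti-rat response could have blunted it.

Consider both cohorts together, because leftover neutrophils could sustain scratching in the rat antibody group. If both show the same outcome, extra monocytes are an unlikely reason for it. Report a neutrophil contribution if scratching drops in both, and no detectable contribution if it drops in neither. If they diverge, or rat 1A8 depletes badly or lifts monocytes, make no claim yet and take the question, with the same cell counts, to genetically neutropenic mice.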